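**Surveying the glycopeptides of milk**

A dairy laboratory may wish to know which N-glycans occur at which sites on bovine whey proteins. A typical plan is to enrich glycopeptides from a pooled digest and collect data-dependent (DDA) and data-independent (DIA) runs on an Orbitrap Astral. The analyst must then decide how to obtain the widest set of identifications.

A narrow DIA window produces spectra simple enough to search without a library, provided that MS1 supplies the precursor masses. This avoids a costly step. For enriched pooled plasma on the Astral, FragPipe 22.0's default glyco-N-DIA library excludes almost half of the DDA glycopeptide identifications, and direct searching in Byonic finds about twice as many matches as the library does.

These figures come from plasma, so a whey library needs its own audit. Compare unique peptide-glycan pairs before and after export at the same confidence threshold, and reserve the library for quantifying targets it actually detects.

For the survey, begin with four DIA replicates covering m/z 955–1655 in 3 Th windows at 30% normalized collision energy. Search them in Byonic 5.5.2 against bovine milk proteins, with up to two MS1-derived precursors per scan and precursor and fragment tolerances of 10 and 20 ppm. Retain matches passing a 1% peptide false discovery rate in at least two runs. Finally, check important glycan assignments against their Y ions and monoisotopic peaks.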